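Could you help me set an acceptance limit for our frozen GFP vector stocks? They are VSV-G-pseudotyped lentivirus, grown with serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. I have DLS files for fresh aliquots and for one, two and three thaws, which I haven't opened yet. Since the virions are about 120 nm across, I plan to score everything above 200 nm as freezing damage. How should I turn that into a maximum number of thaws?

Establish the fresh baseline first, because even unfrozen stock may peak near 400-500 nm. Purification removes serum proteins that keep these virions apart, so your cutoff could blame freezing for ordinary self-aggregation.

Titrate serum up to 10% into fresh aliquots at several vector dilutions, staying below pH 7.4. Clusters should disperse as serum per virion rises. Because serum also scatters, run serum-only blanks and confirm that the treated vector's signal survives 0.2 µm filtration. Then set your limit by transduction, comparing fresh and thawed aliquots under matched conditions. Clustered vector may still work.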